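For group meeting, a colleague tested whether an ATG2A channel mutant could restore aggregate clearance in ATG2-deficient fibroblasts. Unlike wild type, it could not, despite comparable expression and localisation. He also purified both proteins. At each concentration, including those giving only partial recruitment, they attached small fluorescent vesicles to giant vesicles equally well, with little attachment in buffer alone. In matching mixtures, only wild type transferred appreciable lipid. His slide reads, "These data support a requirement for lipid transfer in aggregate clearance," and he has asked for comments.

**Review:** The slide can stay as it is. I would object if the mutant had been validated only by blots, localisation and bulk transfer, since a protein that fails to link two membranes could give that same pattern and also fail to rescue. Here, however, the giant vesicles provide a direct measurement of tethering. The mutant performs normally below saturation, in the same conditions under which it fails to move lipid. The two activities have therefore been separated, and he can present his interpretation without another control or a qualification about tethering.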